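Substances released into poorly exchanged liquid accumulate and can come to govern a measurement.

When diazonium and iodide streams coat graphite, slowing the flow thickens the film only up to a point. Beyond it the film thins, probably because lingering iodine captures the radicals that build the coating.

Similarly, breast cancer cells left for days in one medium respond weakly to estradiol, probably because their own secretions collect around them. Replacing the medium daily improves the response, whereas adding more hormone does not.

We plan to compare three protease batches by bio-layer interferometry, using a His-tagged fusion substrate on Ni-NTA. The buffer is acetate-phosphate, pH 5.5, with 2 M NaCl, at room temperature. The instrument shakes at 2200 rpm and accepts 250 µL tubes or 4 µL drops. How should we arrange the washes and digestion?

Vessel size, like flow or feeding, decides how concentrated released material becomes. Here that material is intact substrate, loosened by acid. In a tube about 2.5% leaves each minute, inflating every batch's apparent activity. This time accumulation is useful: in a drop net loss essentially stops, probably through rebinding, while untagged fragments still depart.

Load the sensor, then wash for 60 seconds in a tube without waiting for flatness. Wash for 30 seconds in a fresh drop, expecting a level baseline once the transfer shift settles. Replace that drop with 4 µL of protease and fit roughly seconds 2 to 10, subtracting any blank slope.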